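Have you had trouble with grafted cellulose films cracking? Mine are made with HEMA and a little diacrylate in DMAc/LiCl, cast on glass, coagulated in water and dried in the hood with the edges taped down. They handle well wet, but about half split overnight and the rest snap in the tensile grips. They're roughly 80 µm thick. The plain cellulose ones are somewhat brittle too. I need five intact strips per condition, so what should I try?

The taped drying is the likeliest cause. These gels shrink considerably, so fixed edges leave them either split or stressed and flawed. Dry poly(HEMA) is glassy and makes this worse, but your brittle plain films suggest fixing the processing first. I'd work in this order:

1. Drop the tape. Dry the films between nonstick mesh and blotters under a light weight for two or three days, changing the blotters as they dampen, so they can shrink while staying flat.

2. Keep them from overdrying. Condition for at least 48 hours at about 23 °C over saturated magnesium nitrate (53% RH), and remove strips one at a time for testing. If they remain brittle, soak the next wet films in 5% aqueous glycerol for an hour before drying. Glycerol lowers strength and stiffness, so treat every condition alike and report it.

3. Remove flaws. Centrifuge the solution to clear bubbles and gel specks, and wash the films until the rinse is chloride-free by silver nitrate. Cut strips while slightly damp with one press of a fresh blade, then measure them after conditioning.

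4. Go easier at the grips. Use paper tabs or rubber faces, careful alignment and about 1 mm/min. Breaks at the jaws suggest clamping damage, whereas a break in the middle at a few percent strain can be a valid result.

5. Change the recipe last. If only the grafted films still fail, halve the diacrylate or reduce the HEMA. If the plain ones also fail, check for incomplete dissolution or degradation from overheating, which often yellows the solution.

For a quick diagnosis, divide one plain and one grafted wet film into three pieces each, and dry them taped, between blotters, and between blotters after glycerol. Condition them and bend them around a pen, then adopt the simplest treatment that survives.

Cut eight to ten strips per condition to get your five. If dry testing still fails, test them all wet and report hydrated properties.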